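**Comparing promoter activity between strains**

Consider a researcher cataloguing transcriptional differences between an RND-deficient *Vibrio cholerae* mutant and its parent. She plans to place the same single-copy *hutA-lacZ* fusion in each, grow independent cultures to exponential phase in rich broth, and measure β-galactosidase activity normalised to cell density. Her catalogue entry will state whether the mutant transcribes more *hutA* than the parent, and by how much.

One reporter is sufficient for this purpose. Trouble arises when *hutA* is taken as a measure of iron status, because in this mutant the envelope stress regulator CpxR raises it while other Fur targets show no clear change. A claim of starvation would call for several Fur reporters and *cpxR* deletions.

Her entry, however, concerns transcription itself, and an increase is real whichever regulator produces it. She should subtract background, divide the mutant's mean normalised activity by the parent's, and enter that ratio, with its confidence interval, as the change in *hutA* transcription.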